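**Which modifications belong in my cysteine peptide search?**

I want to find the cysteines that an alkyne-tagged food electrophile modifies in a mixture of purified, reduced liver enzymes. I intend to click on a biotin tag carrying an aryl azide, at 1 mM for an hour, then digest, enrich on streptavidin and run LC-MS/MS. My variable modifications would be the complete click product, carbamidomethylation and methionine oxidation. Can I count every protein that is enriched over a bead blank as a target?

**Best answer**

First, incubate your reduced enzymes with the biotin azide alone, leaving out copper and alkyne, and compare them with a vehicle-only sample. A bead blank cannot reveal whether the tag attaches itself.

The reason is that an azidocoumarin at millimolar concentration modifies a reduced bacterial peroxiredoxin within an hour without either click partner. It gives an adduct assigned as reagent minus N₂, along with a species 32 Da below the parent. That finding covers one dye and one protein, so your tag may be fine. If it did react, however, it could pull down proteins that your electrophile never touched, and your search would miss the responsible peptides.

1. Match the real experiment in tag concentration, buffer, lighting and total exposure time.
2. Desalt an aliquot and measure intact masses, one enzyme at a time if necessary. Do this before digestion, since you cannot count on such an adduct surviving the workup.
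3. Search for the tag's mass minus 28.01 Da, and for sulfur loss at −32.06 Da. Your deconvolution window must reach below each parent.
4. Carry the remainder through the peptide workflow. Add variable cysteine modifications using monoisotopic values, namely tag minus 28.006 Da and a loss of 31.972 Da. List dehydroalanine separately at −33.988 Da. Search the unenriched digest too, because a peptide that has only lost sulfur carries no biotin.
5. Use an azide-free analogue of the tag as the control for background from the biotin and linker.
6. If the azide produces new peaks, try alkylating the remaining thiols after electrophile treatment and before the click, and shield the tubes from light. Then rerun the test to see whether that helped.

Go on to the real enrichment when the azide-only sample shows no new peaks, and call targets from peptides that carry the complete click product.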